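Fungal threads can soak indefinitely in a solution meant to boost their magnetic resonance signal and gain nothing. Grinding them in it brings the boost, probably because the active molecule can then get close to the tightly packed wall polymers. Any agent that has to cross dense material can seem ineffective when it has simply failed to arrive.

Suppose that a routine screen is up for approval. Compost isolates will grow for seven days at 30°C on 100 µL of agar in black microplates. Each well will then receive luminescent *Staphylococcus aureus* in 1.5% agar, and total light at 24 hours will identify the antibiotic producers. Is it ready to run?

This plan also puts a dense material between an agent and its target, so the remotest targets may go untouched. The antibiotic corresponds to the boosting molecule, and the overlay to the packed wall. Reporter cells can die above a strong producer yet survive as a glowing rim, apparently because hydrophobic antibiotics diffuse poorly through agar. The reader counts that light, and a real producer is discarded.

The fungal wall has to be broken open, but this barrier can just be left out. Add the reporter in broth:

1. Grow it to an OD600 of 0.4, adjust to 5 × 10^7 CFU/mL, and dilute 1:100 into nutrient broth.
2. Add 100 µL per well. Include reporter-free blanks, reporter-only wells, known nonproducers and a known producer of a hydrophobic antibiotic.
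3. Incubate humidified at 30°C, and read at 24 and 48 hours.
4. Because competition alone can dim the reporter, accept only wells at or below the blank mean plus four standard deviations.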